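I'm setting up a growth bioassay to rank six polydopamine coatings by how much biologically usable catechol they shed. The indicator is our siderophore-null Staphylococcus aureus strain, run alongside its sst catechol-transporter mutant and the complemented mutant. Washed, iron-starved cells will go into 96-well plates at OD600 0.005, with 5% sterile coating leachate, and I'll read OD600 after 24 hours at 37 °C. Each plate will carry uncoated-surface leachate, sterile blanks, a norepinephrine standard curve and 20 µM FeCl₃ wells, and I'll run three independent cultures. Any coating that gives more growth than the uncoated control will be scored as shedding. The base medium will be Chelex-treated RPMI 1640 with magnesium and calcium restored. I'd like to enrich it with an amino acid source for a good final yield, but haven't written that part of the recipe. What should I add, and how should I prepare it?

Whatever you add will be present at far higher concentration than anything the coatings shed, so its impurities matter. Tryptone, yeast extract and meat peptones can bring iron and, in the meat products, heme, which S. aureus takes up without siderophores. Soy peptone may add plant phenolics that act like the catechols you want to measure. I cannot assume that casamino acids escape that objection. Casein is rich in tyrosine, which is one hydroxyl group away from a catechol, and a commercial hydrolysate is not purified of minor products. At 1%, even a trace impurity might rival what a coating sheds. Chelex would lower the iron but could leave such a compound behind, so your uncoated wells might already contain the very activity you are measuring. A high baseline would then make real shedders look inactive.

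Use a defined mixture of purified amino acids instead, covering any auxotrophies of your strain. Make it in ultrapure water, bring it to pH 7.4 and filter sterilize it into plastic. Choose the lowest concentration that gives a good yield in the FeCl₃ wells.

The mixture still needs one check before you use the leachates. Compare parent and sst mutant in it with no added catechol, with and without iron. Both should stay low until iron is supplied. A parent advantage that iron erases would point to a hidden carrier in the medium.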